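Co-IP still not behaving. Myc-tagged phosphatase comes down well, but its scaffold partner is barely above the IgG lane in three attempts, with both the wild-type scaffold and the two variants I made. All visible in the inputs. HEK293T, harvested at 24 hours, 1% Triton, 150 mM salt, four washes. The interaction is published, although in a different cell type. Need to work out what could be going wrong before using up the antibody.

My best bet is that the complex is falling apart during lysis and washing. Since wild type fails too, optimise with that alone. In order of likelihood:

1. The conditions are too harsh. Try 0.2% NP-40 with 100 mM salt, bind for one to two hours at 4 °C, and do three quick washes.
2. The contact is transient or phosphorylation dependent. Crosslink PBS-washed cells with 1 mM DSP for 30 minutes at room temperature, then quench with 20 mM Tris for 15 minutes. If the scaffold is also a substrate, a trapping mutant may hold it better.
3. HEK293T cells lack a stimulus or bridging subunit. Check the paper for treatments and isoforms, and supply what's missing.
4. The tag or antibody obstructs binding. Move the tag or pull on the scaffold instead.

I'd run one small pilot comparing current lysis, gentle lysis and DSP, using about 1 µg of antibody each. Include scaffold-only lysate with anti-Myc for the new conditions, since both can raise background. Blot for a known phosphatase partner too: if it comes down and the scaffold doesn't, points 3 and 4 move up. Elute with fresh reducing agent to cleave DSP.

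If nothing improves, try the published cell type or an in-cell assay such as NanoBRET.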